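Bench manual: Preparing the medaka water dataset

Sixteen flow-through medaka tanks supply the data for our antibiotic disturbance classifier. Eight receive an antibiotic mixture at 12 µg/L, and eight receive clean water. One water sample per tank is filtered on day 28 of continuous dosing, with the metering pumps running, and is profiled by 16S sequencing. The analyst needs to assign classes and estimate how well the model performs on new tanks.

Hastily discarding treated samples as faded would waste good positives. Water can lose its shift within a week of washout, or show little during the first two weeks of low dosing. These samples come from four weeks of ongoing exposure, so neither concern applies.

1. Label treated water disturbed and control water undisturbed, because exposure is current and sustained.
2. Confirm the contrast in training tanks with the usual Bray–Curtis PERMANOVA at equal depth, since any treatment can fail.
3. Train normally and evaluate on held-out tanks, because tanks are the independent units.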